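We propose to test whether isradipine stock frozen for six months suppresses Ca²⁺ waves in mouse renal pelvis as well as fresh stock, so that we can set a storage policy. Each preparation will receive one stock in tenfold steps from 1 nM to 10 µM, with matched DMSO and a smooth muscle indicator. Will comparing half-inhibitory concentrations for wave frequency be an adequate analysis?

Solvent effects are the obvious objection, but DMSO is matched between groups. I paused longer over the use of one blocker on a response fed by related channels. Such a drug can suppress several contributors, and the error comes when their total is attributed to one. In this tissue, 1 µM isradipine abolishes detectable waves while nicardipine spares them, possibly reflecting T-type block by the former or resistance of Cav1.3 to the latter. A claim about L-type dependence would need both drugs and a selective T-type blocker.

Your question, though, assigns nothing to any channel. T-type block may well occur, but it is simply part of the activity you hope to preserve. Proceed with the two stocks. Fit each animal's curve, compare log half-inhibitory concentrations, and report the potency ratio with its confidence interval.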